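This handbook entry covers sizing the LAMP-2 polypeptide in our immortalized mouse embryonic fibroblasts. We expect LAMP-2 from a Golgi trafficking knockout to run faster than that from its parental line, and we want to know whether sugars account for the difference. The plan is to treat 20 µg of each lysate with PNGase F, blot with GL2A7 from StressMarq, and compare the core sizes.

In these cells, PNGase F abolishes the GL2A7 signal, leaving a blank where you expect a 40-50 kDa core. Results differ between labs, so check ours first.

1. Split one parental lysate into digest and mock aliquots. Denature and incubate them identically, so that enzyme is the only difference.
2. Blot both with GL2A7 and with the LAMP-1 antibody C54H11. Its signal survives digestion, so a shift shows that the enzyme worked.
3. Read the controls first. Troubleshoot a blank mock or a missing LAMP-1 shift, because either makes the test uninterpretable.
4. Keep GL2A7 if it shows a core band, since it then works under our conditions.
5. If only digested LAMP-2 disappears, try an antibody validated on deglycosylated mouse LAMP-2. Start with one against your isoform's cytoplasmic tail, which carries no sugars. Repeat the test, because a new antibody may not help if the protein itself is being lost.

Compare the two lines only once you can see their cores, and record a blank lane as uninformative about size, amount and completeness of digestion.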